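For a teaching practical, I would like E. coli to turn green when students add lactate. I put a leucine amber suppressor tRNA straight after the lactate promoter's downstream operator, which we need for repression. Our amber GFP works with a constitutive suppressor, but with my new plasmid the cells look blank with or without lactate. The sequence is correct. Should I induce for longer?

Waiting is unlikely to help. That operator is copied onto your tRNA's 5′ end, where it can abolish suppression, and RNase P cannot be trusted to remove it.

Keep the operator and follow it with a hammerhead ribozyme that cuts immediately before the mature tRNA's first base. Leave no spacer, and make the ribozyme's 5′ arm complement the start of the tRNA. A native leader would be an untested gamble.

Experience with this repair is limited, so before class, compare your current plasmid with active and catalytically dead ribozyme versions, with and without lactate.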